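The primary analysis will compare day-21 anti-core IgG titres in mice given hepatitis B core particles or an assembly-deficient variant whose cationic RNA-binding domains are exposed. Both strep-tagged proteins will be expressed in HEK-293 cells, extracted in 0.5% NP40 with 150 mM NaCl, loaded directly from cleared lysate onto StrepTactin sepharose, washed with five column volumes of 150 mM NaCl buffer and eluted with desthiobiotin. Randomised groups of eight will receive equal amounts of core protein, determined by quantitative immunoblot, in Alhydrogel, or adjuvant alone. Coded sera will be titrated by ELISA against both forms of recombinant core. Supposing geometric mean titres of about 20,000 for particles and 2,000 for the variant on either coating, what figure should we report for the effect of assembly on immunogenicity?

The titres give a tenfold ratio, and its persistence on both coatings argues against the ELISA simply favouring particle-specific epitopes. The harder question is whether assembly is the only difference between the injected materials.

Exposed arginine-rich domains bind cellular RNA avidly, along with associated ribonucleoproteins and acidic host proteins. Mild NP40 extraction and five column volumes at 150 mM NaCl, without nuclease or high salt, will largely preserve those interactions. Your variant will therefore probably elute as heterogeneous complexes with human protein and RNA, whereas particles keep those domains mostly inside, with their own protected RNA. Immunoblotting equalises core protein but sees none of this cargo, and adjuvant alone doesn't control for it.

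This could matter on the scale of your result. RNA stimulates TLR7, and its amount, protection and delivery to B cells would differ between groups. Bound host material could mask epitopes, supply foreign T-cell help or make the variant multivalent. A severalfold shift in either direction is plausible, so tenfold isn't even a safe lower bound, although assembly probably does help.

I would report a tenfold difference between these preparations, with its confidence interval, but no figure for assembly itself. Before immunising, add nuclease treatment and roughly 1 M NaCl washes, then size exclusion, and check total-protein gels, RNA content and the variant's solubility. Because nuclease won't readily clear encapsidated RNA, the cleanest estimate would come from assembling and non-assembling versions that both lack the cationic domain, verified as comparably pure and RNA-free.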